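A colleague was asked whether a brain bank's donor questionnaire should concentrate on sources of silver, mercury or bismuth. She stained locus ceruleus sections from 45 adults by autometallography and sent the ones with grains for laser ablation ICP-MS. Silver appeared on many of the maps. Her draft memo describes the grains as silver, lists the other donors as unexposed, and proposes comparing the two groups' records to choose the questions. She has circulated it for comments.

The records comparison should wait, because neither group is established.

The larger problem is the unexposed list. A section without grains can still contain metal in a form the stain cannot develop, and ablation would detect it. Around half of those donors, possibly more, may have to be moved, most often because of silver. Support for that proportion is narrow, so she should determine it locally.

She needs silver-107, mercury-201 and bismuth-209 maps from every omitted donor, using adjacent sections and the same side. All maps should then be scored blind against blanks and neighbouring tissue. The memo should give all four pairings of results, plus the share of stain negatives that mapped positive and its binomial interval. Even double negatives show only that metal went undetected.

Calling the grains silver is also premature, since silver often maps where nothing stains. With cyanide safeguards in place, she should treat adjacent sections with potassium cyanide before staining. Disappearance would support her reading. Grains that remain would argue for keeping the mercury and bismuth questions.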